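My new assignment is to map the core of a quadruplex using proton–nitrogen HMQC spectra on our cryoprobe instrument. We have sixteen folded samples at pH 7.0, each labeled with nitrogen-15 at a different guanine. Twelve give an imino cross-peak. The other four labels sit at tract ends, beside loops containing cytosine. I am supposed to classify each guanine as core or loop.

I cannot call those four loop residues yet, because isotope editing cannot rescue an exchange-broadened proton. A stacked cytosine pair gaining and losing a proton could silence an entire fourth quartet, even in a chilled probe. I will repeat the spectra on the same folded samples at pH 6.5, 5.8, 5.0 and 4.5, without reannealing, and count labeled sites where the signals are fullest. If all four appear while the aromatic fingerprint and conformer ratios hold, I will check for a closed H1–H8 NOE cycle before marking them as core.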